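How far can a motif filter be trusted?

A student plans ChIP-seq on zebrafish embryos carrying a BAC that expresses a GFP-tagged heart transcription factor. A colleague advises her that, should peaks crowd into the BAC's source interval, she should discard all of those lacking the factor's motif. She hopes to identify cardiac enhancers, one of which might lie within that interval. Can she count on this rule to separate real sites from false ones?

She can use it to limit doubtful calls, but it cannot settle any single site. A motif may be unoccupied in embryonic heart, and a real site may lack one. The precaution still has value, because with BAC-expressed Atf3 in Drosophila, subtracting input and a BAC-free control leaves about one call in four inside the source interval.

Since the effect is not established in zebrafish, she should first count peaks across the full clone. She compares this with adjacent windows of equal length, and with her total peak count multiplied by the fraction of the mappable genome that the clone covers. If there is no surplus, she keeps the peaks and flags the region.

Given a surplus, she applies the filter, using a motif learned outside the interval, and reports the peaks removed and retained. Scanning random peak-sized windows inside the interval shows how easily chance alone passes it. Whichever way the filter treats her candidate enhancer, she should test it by native-antibody ChIP-qPCR in embryos without the BAC, and claim binding only if it is enriched there.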